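When unlike candidates are measured under one condition, those that it suits least can seem less capable than they are. Fat cells adapted to 31 °C reach higher maximal respiration than controls when both are tested at 31 °C. At the usual 37 °C, that lead can disappear, for reasons still unknown, and a real gain is missed.

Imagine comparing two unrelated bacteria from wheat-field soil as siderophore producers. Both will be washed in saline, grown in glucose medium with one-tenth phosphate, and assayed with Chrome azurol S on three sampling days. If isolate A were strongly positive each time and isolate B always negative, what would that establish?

| Part | Fat cells | Soil bacteria |
|---|---|---|
| Candidates | Adapted and control cells | A and B |
| Shared setting | 37 °C | Glucose, low phosphate |
| Tempting error | No capacity was gained | B cannot produce |

The result would establish only that A outperforms B in this medium. B could resemble Pseudomonas resinovorans, which can be negative on glucose and strongly positive on succinate.

Remember that a single carbon source can disguise a strong producer, and that succinate does this too, for one Rhodococcus. Before judging B:

- Grow both isolates separately on 20 mM glucose, on succinate and, ideally, on 5 mM benzoate.
- Include full phosphate, about 70 mM, because the reduced level can leave little more than a third of the yield.
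- Dilute full-phosphate supernatants and their blank fivefold with water.
- Compare each isolate's highest titer, counting close values as ties.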